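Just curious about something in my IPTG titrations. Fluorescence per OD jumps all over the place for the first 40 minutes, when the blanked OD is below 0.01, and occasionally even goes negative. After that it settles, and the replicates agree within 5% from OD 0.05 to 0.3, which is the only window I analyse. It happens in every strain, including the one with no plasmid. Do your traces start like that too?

That's how these traces normally start, and nothing is wrong. Below a blanked OD of 0.01, you're dividing one small, noisy number by another. An error of 0.002 is half the reading at OD 0.004, but only 4% at OD 0.05. The ratio goes negative whenever either fluorescence or OD happens to read just below its blank.

Seeing the same thing in the plasmid-free strain fits measurement noise, and agreement within 5% from OD 0.05 to 0.3 is good, so keep analysing that window. For tidier plots, hide points below a fixed OD, such as 0.02, and give the cutoff in the legend. Filter on OD rather than deleting just the negative values, which would bias the early averages upwards.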